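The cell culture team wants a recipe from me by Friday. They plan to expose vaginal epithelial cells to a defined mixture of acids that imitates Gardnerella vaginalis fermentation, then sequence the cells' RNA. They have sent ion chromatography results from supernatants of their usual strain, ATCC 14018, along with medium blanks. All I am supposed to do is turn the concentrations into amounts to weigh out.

Whatever this strain fails to make will be missing from every treated well, so I first need to know whether it speaks for its species. For formate, it does not. Although ATCC 14018 is the type strain, its pyruvate formate-lyase gene contains an early stop codon, and its formate secretion is undetectable. Other Gardnerella, including G. vaginalis UPII 315-A, do release formate, and a neighboring vaginal anaerobe can feed on it. Copying these numbers would leave out a real product.

I will ask for UPII 315-A and verify that its genes for each acid are uninterrupted. Then I will grow three anaerobic cultures for about two days and calculate each concentration as supernatant minus matched blank. The whole recipe will come from that profile, since I cannot assume the type strain's other acids are unaffected. Working pathways have to come before pedigree.

I will describe the mixture as one isolate's output in rich broth. Formate is rarely detectable in vaginal lavage, so the team should not present these doses as physiological.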